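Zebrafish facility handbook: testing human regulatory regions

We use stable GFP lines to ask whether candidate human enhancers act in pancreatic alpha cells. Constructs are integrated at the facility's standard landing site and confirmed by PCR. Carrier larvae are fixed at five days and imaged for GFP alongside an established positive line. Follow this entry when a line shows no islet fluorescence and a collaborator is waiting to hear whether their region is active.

1. Stain the dark line for glucagon and GFP before replying. Its alpha cells could be absent or altered, which would hide a working enhancer. PCR, the standard site and the positive line reveal nothing about these cells in this family.

2. Process about ten carriers with age-matched positive larvae, using spectrally distinct secondaries. The controls define normal glucagon intensity and cell number.

3. Find the islet anatomically and image through it, because glucagon antibodies can also label gut cells.

4. Read both channels together. Green alpha cells mean the region is active. Normal glucagon without GFP means no detectable activity at five days. If neither appears, report "inconclusive," since there were no identifiable alpha cells in which to judge activity.

5. Investigate larvae lacking both signals. Restain if glucagon labelling is absent everywhere, as the antibody may not have penetrated. Otherwise, examine a second marker and another founder's offspring before inferring cell death or blaming the construct.

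6. Give larval counts and keep inconclusive lines as a separate category within the total tested, so the active fraction is not exaggerated.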